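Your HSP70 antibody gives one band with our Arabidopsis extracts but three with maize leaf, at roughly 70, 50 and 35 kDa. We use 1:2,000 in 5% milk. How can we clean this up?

The 70 kDa band should be HSP70, and the smaller two are most likely breakdown products formed during extraction. I would change the sample preparation first, then work down this list.

1. To stop proteolysis, grind young leaf in liquid nitrogen and add hot SDS sample buffer containing 50 to 100 mM DTT before the powder thaws, using about 5 µl per mg. Heat at 95°C for five minutes, spin and load the supernatant. If you need a native extract, keep it on ice with a plant protease inhibitor cocktail, 1 mM fresh PMSF and 10 µM E-64, since maize leaves contain active cysteine proteases.

2. The antibody may be binding weakly to abundant proteins, especially if the 50 kDa band matches the Rubisco large subunit on a Ponceau stain. Load 5 to 10 µg of protein, try 1:5,000 and 1:10,000, and wash four times for ten minutes in TBS with 0.1% Tween 20. Your 5% milk is fine.

3. The secondary antibody may be responsible. If the bands appear without primary, dilute the secondary further or switch to a cross-adsorbed one.

One gel should separate these possibilities. Run your existing maize extract, a fresh hot SDS extract and your Arabidopsis control, with a spare maize lane to cut off and probe with secondary alone. If the lower bands fade in the fresh extract while the 70 kDa band strengthens, you have degradation. It is also worth including leaf held at 40 to 42°C for two hours, which should strengthen the true band if the antibody recognises the inducible forms.

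If the extra bands persist, grind directly into cold 10% TCA in acetone, wash the pellet with acetone and dissolve it in SDS buffer. Anything remaining is probably cross-reactivity, and you can still quantify the well-separated 70 kDa band, provided you show the full blot. Store extracts in single-use aliquots at -80°C, as repeated thawing can bring fragments back.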